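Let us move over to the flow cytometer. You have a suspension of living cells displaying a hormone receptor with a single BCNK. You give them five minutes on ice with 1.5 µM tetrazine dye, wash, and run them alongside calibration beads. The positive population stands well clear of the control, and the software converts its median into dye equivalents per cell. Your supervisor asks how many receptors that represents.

Your beads know nothing about receptors that never reacted, and those may outnumber the stained ones four to one. Couldn't we calculate the missing share? Unfortunately, the single exponential from solution chemistry fails here. On a living surface, the reaction sprints for a minute or two and then walks. Heat and patience help only modestly, while raising the dose can make cells sick before it saturates them.

So build a version with eGFP on the cytoplasmic side, stain it the same way, and take it to a photon-counting confocal. Why a microscope? Because the cytometer also sees eGFP inside the cell.

Use fluorescence correlation spectroscopy at your imaging settings to get the brightness per molecule of eGFP and of dye already reacted with BCNK. Outline the membrane once for both colors, and divide each mean count by brightness times dwell time. Divide the green number by 0.8 to include dark copies. Dye over corrected green is your efficiency, and your cytometer's dye count divided by that efficiency estimates receptors.

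Please don't just memorize "times five." Experience across labs is uneven, so test the factor on your cells.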